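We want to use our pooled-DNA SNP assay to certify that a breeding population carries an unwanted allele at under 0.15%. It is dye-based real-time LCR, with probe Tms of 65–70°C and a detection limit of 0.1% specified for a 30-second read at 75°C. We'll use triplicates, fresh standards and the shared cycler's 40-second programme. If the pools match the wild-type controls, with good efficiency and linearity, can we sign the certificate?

Your claim would rest on a limit that belongs to a different measuring time. When an enzyme remains active during a measurement, a longer look is also a longer reaction, with more opportunity to make wrong products that later cycles amplify.

Your ligase probably goes on joining briefly paired probes during the read, even without the rare allele. That brings the wild-type controls forward until they overlap weak positives. A population at 0.2% might match the controls and be wrongly certified. Efficiency and linearity can both look healthy while this happens.

So you could conclude only that the allele lies below a limit you haven't measured. Although 75°C is 5–10°C above your probes' Tms, the hold appears to support false ligation, and another ten seconds can raise both detection and quantification limits around threefold.

Go back to 30 seconds, or less if that cycler reads reliably, and confirm that each strand has one probe at 65–67°C beside one at 69–70°C. Run about 25 wild-type samples to get their mean Ct, m, and standard deviation, s. Fit your standards as Ct = a + b × log10(frequency). The detection limit is 10^((m − 3s − a)/b), and it needs to be comfortably under 0.15% before you sign.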